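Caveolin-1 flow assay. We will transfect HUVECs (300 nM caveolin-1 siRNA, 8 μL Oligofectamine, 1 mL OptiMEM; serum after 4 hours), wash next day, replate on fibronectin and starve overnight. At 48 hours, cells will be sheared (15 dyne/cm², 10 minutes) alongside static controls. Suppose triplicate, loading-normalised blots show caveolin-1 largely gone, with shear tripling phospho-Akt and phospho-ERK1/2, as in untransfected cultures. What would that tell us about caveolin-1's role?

Let's start with the dose. We have 300 pmol of siRNA for perhaps a few hundred thousand cells, which is ample and could, with the lipid, stress them. But we wash it away about a day before a ten-minute stimulus and compare against static cells. To hide a real requirement for caveolin-1, transfection would have to restore both Akt and ERK1/2 to just their normal threefold response. That is an unlikely coincidence, particularly if the static baselines match.

Could leftover caveolin-1 be enough? Slow protein turnover isn't the obstacle, since the blot shows depletion. If roughly 10% remains in cells that escaped transfection, and only those respond, we get about a 1.2-fold rise overall, far below threefold. A thin residue in every cell would need considerable spare signalling capacity to preserve both responses fully, which is possible but less likely.

So we conclude that normal caveolin-1 levels are not needed for shear to activate Akt and ERK1/2 in these HUVECs, and that the protein is probably dispensable for this response. That applies on fibronectin at 15 dyne/cm² and ten minutes, leaving other outputs and longer-term flow adaptation open.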